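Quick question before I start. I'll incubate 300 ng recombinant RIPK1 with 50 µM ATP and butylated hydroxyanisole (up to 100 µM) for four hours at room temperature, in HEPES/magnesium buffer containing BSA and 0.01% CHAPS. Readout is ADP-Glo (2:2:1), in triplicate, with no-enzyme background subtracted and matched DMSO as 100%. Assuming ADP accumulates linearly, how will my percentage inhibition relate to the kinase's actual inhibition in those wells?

Let's write down what we divide: the BHA well minus background, over the DMSO well minus background. Solvent, BSA, CHAPS and ATP are matched, and subtraction removes ADP already present in the ATP stock and residual light from undepleted ATP. What does not automatically cancel is BHA itself, which follows the sample into the detection reactions.

Could it dim the light? With 2:2:1 additions, our top concentration falls to 40 µM at reading. BHA absorbs in the ultraviolet, far from luciferase's yellow-green emission, so optical quenching is negligible. Its radical scavenging would matter in a peroxide-driven luminol assay, but luciferase does not depend on a free radical chain. Direct enzyme inhibition is possible, although the kit uses an engineered luciferase designed to tolerate screening compounds, and its ATP depletion and ADP conversion steps run towards completion. To fake 50% inhibition, BHA would have to halve the detection response, which is unlikely for this small phenol at that concentration. Even a 10% loss would only turn a true 50% into about 55%. Adding BHA to a fixed ADP/ATP mixture without kinase would confirm this cheaply.

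Given linear accumulation, we should expect your percentage inhibition to track the actual inhibition of RIPK1's ADP production approximately one to one, within assay error. A well giving 30% of the background-subtracted DMSO signal means about 70% inhibition under those conditions, with no correction needed.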